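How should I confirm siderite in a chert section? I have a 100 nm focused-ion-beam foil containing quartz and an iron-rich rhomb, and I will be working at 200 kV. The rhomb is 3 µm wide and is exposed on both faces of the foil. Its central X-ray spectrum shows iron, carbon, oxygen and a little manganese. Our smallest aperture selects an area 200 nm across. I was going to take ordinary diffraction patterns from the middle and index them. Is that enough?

Yes, ordinary selected-area diffraction is the right choice.

Chert causes trouble when a crystal is only tens of nanometres across and shares the beam path with quartz. The host then overwhelms the pattern and adds double-diffraction spots. In that case, you would let the beam amorphize the quartz, which succumbs faster than siderite or greenalite, before recording anything for indexing.

Your rhomb reaches both faces and is fifteen times wider than the selected area. Electrons passing through its centre meet no quartz, as the lack of silicon in the spectrum also indicates. Extra irradiation would only risk damaging the carbonate, so proceed as usual.

1. Calibrate the camera length on the neighbouring quartz, using its 4.26 and 3.34 Å reflections, and keep those lens settings.
2. Bring the rhomb to eucentric height, take an image and centre the aperture well away from its edges.
3. With a weak, nearly parallel beam, tilt to a low-index zone axis. Check that the aperture still lies within the rhomb.
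4. Record a short exposure, and repeat at one or two other zone axes. Keep the beam off the specimen whenever you are not using it.
5. Measure each spot's reciprocal distance from the centre and take its inverse to obtain the spacing. Look for siderite's 3.59, 2.79, 2.35 and 1.73 Å, remembering that a single orientation need not show them all.
6. Check the angles between reflections against those calculated for siderite.
7. Retake your final pattern without changing the tilt. Fresh spots or rings at 2.97 and 2.53 Å would suggest breakdown to magnetite, in which case you should move to an unexposed area and reduce the dose.

Report the spectrum with the indexed patterns. Related carbonates have similar spacings, so the dominance of iron is an important part of the identification.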